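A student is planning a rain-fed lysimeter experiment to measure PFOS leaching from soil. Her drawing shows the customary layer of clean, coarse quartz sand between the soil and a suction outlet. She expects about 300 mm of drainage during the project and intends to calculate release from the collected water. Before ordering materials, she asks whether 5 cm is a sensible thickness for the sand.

Question 1. Why might the collected water misrepresent the soil's release?

Answer. Suction drains the sand, creating air-water interfaces where PFOS accumulates. Although the grains themselves sorb little, the layer stores PFOS that has already left the soil.

Question 2. Is her layer thin enough?

Answer. No. Breakthrough takes a drainage depth of D = L(θ + KA). With thickness L = 5 cm, water content θ = 0.07, interfacial partition coefficient K = 0.15 cm and interfacial area A = 43 cm⁻¹, D is about 325 mm. That could consume her entire project. At 65 mm per centimetre, staying below a tenth of her drainage allows less than half a centimetre of sand.

Question 3. What should she build, and how should she verify it?

Answer. She should support the soil directly on fine stainless mesh over a perforated plate. That design is untested and the numbers are rough, so she should compare PFOS and conservative tracer arrival through the base under realistic unsaturated flow. If she keeps any underlayer, she must finally extract it, with its pore water, for the mass balance.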